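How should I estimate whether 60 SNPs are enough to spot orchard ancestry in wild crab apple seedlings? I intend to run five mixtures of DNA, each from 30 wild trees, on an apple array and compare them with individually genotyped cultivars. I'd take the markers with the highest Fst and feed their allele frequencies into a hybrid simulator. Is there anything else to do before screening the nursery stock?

Yes. Genotype the 30 trees from one mixture separately at your 60 SNPs, and compute Fst against the same cultivars from both versions of the data. Array readings of pooled DNA can inflate Fst even when they correlate very closely with true frequencies, and a simulator treats the extra separation as real. Whether apples behave this way is unsettled, hence the comparison.

If pooling gives no increase, use your frequencies unchanged. Otherwise, or if you can't compare, try this precaution first. Replace wild frequencies of 0 and 1 with 0.025 and 0.975. Then redraw every wild frequency f from Beta(kf, k(1 − f)), with k = 200, taking the first value nearer than f to the cultivar frequency. Reduce k until simulated parental Fst drops by at least the gap you found, or around 7% if you have no measurement.

Run the hybrid simulation on both versions. In any case, also run it on populations you didn't use to pick markers. Start screening if all runs meet your accuracy requirement. If only the unshifted data pass, type the wild trees individually and evaluate the panel again.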